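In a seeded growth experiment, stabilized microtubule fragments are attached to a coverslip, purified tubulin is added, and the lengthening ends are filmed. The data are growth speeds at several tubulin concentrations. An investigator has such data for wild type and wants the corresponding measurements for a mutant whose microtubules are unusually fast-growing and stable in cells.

Growth is addition minus loss. Addition scales with concentration C, while loss is approximately constant, so v = kC − b.

This line is observable only between two limits. Below the lower one, seeds fail to start. Above the upper one, tubulin assembles or aggregates in solution. Stronger assembly can lower both limits, so reusing wild-type concentrations may miss the mutant's window entirely.

It follows that the first step is to dilute pure mutant from the wild-type window to well beneath it, going past threefold lower. Measure several usable concentrations and fit each protein separately. The slope k reflects the apparent on-rate and is constant along each line, so slopes are comparable even when the windows are separate.

If no window appears, compare a 1:1 blend with wild type at equal totals. Choose each C so that wild type grows at C but not at C/2, and verify this at the largest C/2. Growth in the blend then implies mutant participation. The rates describe only the blend, and because this fallback rests on one mutant, it needs independent repeats.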